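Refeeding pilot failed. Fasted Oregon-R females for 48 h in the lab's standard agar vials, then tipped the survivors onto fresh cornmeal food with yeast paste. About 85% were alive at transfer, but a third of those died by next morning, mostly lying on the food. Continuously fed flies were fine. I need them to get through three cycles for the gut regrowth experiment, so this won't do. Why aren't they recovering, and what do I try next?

My best bet is that 48 hours is too severe. With 15% already dead, many survivors were probably beyond recovery. Weak flies also get stuck in wet yeast paste or condensation, which could account for some of the bodies on the food.

To separate these, split a fasted batch between your current setup and food with a blotted surface, a little dry yeast and a filter paper strip, with the vials on their sides. If the drier setup rescues them, trapping was the problem. Similar losses in both, especially among flies unable to climb at transfer, point to the fast.

Alongside that, I'd pilot these changes:

- Compare 24, 30 and 36 hour fasts, aiming for at least 95% survival two days after refeeding.
- Fast one group on 2% agar with the holidic diet's salts, trace metals and buffer. Females last longer on this than on PBS agar, and possibly plain agar. It may not improve recovery, so compare it with your usual vials.
- Start with mated females about five to seven days old, well fed on yeast, at 15 to 20 per vial.
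- Allow three to four days of refeeding between fasts so they can rebuild reserves.
- Run all three cycles, since tolerance may change and even 10% loss per cycle leaves only 73%.

Dissect a few guts before and after refeeding, and choose the shortest fast that gives clear shrinkage and regrowth. If none is both effective and survivable, try several days on 1 to 5% sucrose agar, reporting it as protein deprivation.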